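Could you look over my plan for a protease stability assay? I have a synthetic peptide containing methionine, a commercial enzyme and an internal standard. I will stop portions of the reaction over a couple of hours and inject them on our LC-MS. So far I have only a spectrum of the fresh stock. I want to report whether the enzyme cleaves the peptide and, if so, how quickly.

Most people would track the stock's ions and subtract any loss seen without enzyme. However, oxidation can move almost half the peptide to higher masses without cutting it, and may depend on the enzyme preparation, so that control can miss it.

Instead, scan your earliest and latest samples for full-length peptide carrying extra oxygens, at 16 Da each. Record every form found at every time point. Add their areas to the unmodified area, divide by the internal standard area, and normalize to time zero. Fit a cleavage rate only if that total falls.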